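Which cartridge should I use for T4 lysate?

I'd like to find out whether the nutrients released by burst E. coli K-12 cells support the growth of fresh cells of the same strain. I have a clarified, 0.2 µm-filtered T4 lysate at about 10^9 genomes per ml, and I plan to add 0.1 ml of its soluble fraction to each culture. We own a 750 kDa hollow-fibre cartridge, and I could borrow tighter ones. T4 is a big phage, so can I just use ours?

The natural first move is to compare the size of T4 with the quoted pore size and conclude that nothing gets through. However, a cutoff is a nominal rating, and real membranes have a spread of pores and sometimes defects. Even if yours removed 99.9%, each culture would receive 100,000 genomes. Because phage multiply, that could clear the culture just as completely as raw lysate.

Choose the cartridge by whether its permeate still infects your strain.

1. Save some feed, then run about 10 ml through 750, 500 and 300 kDa in turn. Concentrate tenfold each time, keep a sample of permeate and pass the rest to the next cartridge.
2. Bring each fraction back to its starting volume with phage-free buffer so that you can compare concentrations.
3. Run qPCR on everything. Log reduction is log10(feed concentration/permeate concentration). The more useful number is the dose per culture, which is copies per ml times your 0.1 ml.
4. Collect samples on 0.02 µm filters, stain with SYBR Gold and count by epifluorescence. If particles and genomes are of the same order, free DNA is an unlikely explanation for the signal. Staining cannot tell you whether those particles are infectious.
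5. Add each fraction, the feed or buffer to susceptible cells, follow them for the full length of your experiment and run plaque assays alongside. This step decides the matter. Regard any qPCR-positive permeate as infectious until it passes.
6. Take the largest cutoff that gives neither plaques nor lysis. If all of them fail, refilter or go tighter and test again.
7. Repeat the infection test on lysate put directly through the chosen cartridge, since the later cartridges in the series had an easier job.

I can't promise that any particular rating will work, because results don't transfer reliably between viruses or manufacturers. A negative plate also speaks only for the volume plated, so test more than you intend to add to a culture.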